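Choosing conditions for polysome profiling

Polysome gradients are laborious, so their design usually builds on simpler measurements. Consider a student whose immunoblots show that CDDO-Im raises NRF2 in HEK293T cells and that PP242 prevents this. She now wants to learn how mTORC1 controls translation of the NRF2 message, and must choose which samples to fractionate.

Her premise rests entirely on PP242. In this line, that drug can prevent NRF2 induction that survives Torin1, rapamycin and starvation, making an off-target action likely. Even a short-lived protein need not depend on mTORC1, and gradients cannot reveal which target was responsible.

Because findings are few and differ among laboratories, she should first blot all four treatments and vehicle, with and without CDDO-Im, and compare the loading-normalized increases. The decisive condition is Torin1, a different active-site inhibitor, at matched phospho-S6K and phospho-4E-BP1 suppression. If induction survives there, she should reconsider her premise before fractionating anything.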